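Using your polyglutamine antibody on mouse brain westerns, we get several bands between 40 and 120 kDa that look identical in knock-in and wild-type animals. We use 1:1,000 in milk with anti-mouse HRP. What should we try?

My best bet is that your secondary is detecting endogenous mouse IgG, especially the heavy chain near 50 kDa.

1. Run a secondary-only blot. If the bands persist, switch to a light-chain-specific or native-IgG-specific secondary, and perfuse future animals with PBS.
2. Bands that need the primary are probably normal polyglutamine proteins, such as TBP near 40 kDa, or other cross-reactants. Try 1:5,000 with longer washes.
3. Check that your target reaches the membrane. If these are huntingtin knock-ins, full-length protein runs around 350 kDa, so use a 3–8% Tris-acetate gel and cold overnight wet transfer.
4. For human exon 1 huntingtin, try mEM48 on nitrocellulose, since the polyglutamine antibody 1C2 can miss this fragment and PVDF can lose it. This may not hold everywhere, so check alongside a repeat-matched exon 1 control.

Include a known positive lysate and confirm with an antibody against the protein itself. Shared bands can be ignored if they sit clear of the knock-in-specific one.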